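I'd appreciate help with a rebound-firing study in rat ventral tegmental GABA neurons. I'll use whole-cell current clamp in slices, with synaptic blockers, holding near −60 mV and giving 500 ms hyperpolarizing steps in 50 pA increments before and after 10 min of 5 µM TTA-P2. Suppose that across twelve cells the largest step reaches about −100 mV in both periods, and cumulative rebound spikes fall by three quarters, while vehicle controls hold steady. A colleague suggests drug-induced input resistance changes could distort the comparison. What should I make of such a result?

Consider what one of your neurons experiences. Sitting near −60 mV, it has most of its T-type calcium channels inactivated. During each step it hyperpolarizes for half a second, those channels recover, and HCN channels begin to open. On release, both currents push it towards threshold. The cell responds to the voltage it reached and the time it spent there, so your colleague's concern is reasonable: if the drug lowered input resistance, the same current would recover fewer channels and produce a weaker rebound.

To remove three quarters of the spikes that way, however, the steps would have to become substantially shallower, probably by well over ten millivolts. Your cells travel from about −60 to about −100 mV in both periods, so their effective resistance has changed little. At that depth, recovery from inactivation is near its maximum, and a few millivolts hardly matter. The smaller steps lie on a steeper part of the recovery curve, but with both ends of the range matched, a large discrepancy between them is unlikely. Few T-type channels are open at these potentials, so blocking them should barely affect resistance anyway.

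The neuron also spends ten more minutes being dialysed by the pipette, which could weaken its rebound. Your vehicle cells undergo the same wait and keep firing steadily, so rundown does not explain the loss. Synaptic blockers likewise make altered input from neighbouring cells unlikely.

I would take the result as good evidence that T-type channels drive much of the rebound firing in these neurons, since 5 µM TTA-P2 is an effective and fairly selective blocker. Report the matched holding and step voltages, and plot rebound spikes against the voltage reached, which answers your colleague using your existing traces. The remaining spikes may reflect HCN or other currents, though spike counts do not translate directly into shares of current.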